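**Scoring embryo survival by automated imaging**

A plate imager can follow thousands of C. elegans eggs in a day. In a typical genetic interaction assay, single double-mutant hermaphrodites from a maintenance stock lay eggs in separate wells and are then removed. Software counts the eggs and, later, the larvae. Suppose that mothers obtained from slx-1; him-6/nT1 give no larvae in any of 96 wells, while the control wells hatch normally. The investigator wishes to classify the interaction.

Automation improves the precision of a count, but it cannot remove a bias shared by every well. Here all the mothers descend from nT1 carriers, and a parental balancer can alter apparent viability in animals that did not inherit it. Both slx-1; him-6 and mus-81; him-6 give zero when obtained this way, whereas about one egg in five or six hatches when the chromosome I mutation is balanced over hT2. The mechanism has not been established.

The most useful replicate is therefore a differently constructed stock. After at least four outcrosses of each mutation, make slx-1/hT2; him-6, using an hT2 marked with GFP. Freeze it early to limit the genomic damage that accumulates with him-6. Load the wells with non-green L4 hermaphrodites whose mothers were green. Later homozygous generations have fluctuating viability and should be excluded.

Calculate viability as larvae divided by eggs, and compare it with the product of the single-mutant values. With approximately 0.84 for slx-1 and 0.43 for him-6, the expectation is 36%. Hatching of 15–20% is classified as a synthetic reduction in viability.

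Two checks take place away from the imager. First, attempt to maintain the double homozygotes unbalanced for several generations and genotype the survivors, since a persisting line contradicts complete lethality. Second, test another allele, which makes a hidden suppressor a less likely explanation.

Any genotype that gives only empty wells should be rebuilt with another balancer, preferably over the other locus, or recovered from unbalanced heterozygotes by genotyping. Until then, its record should name the stock and balancer and note their possible contribution. Conflicting results are both reported, with preference given to the one the checks support.

The hT2 recommendation rests on limited direct comparison, with background effects not wholly excluded. It does not make hT2 universally neutral or every zero suspect, as the consistently inviable slx-4; him-6 illustrates.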